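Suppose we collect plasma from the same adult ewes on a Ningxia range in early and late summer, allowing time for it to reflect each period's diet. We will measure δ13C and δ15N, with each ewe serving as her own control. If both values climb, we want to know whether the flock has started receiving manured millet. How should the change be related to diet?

Plasma δ15N follows the nitrogen-weighted average of forage, plus a trophic step. With C4 nitrogen share p, estimated from δ13C and forage nitrogen concentrations,

δ15N = C3 baseline + D × p + step.

Here D is wild C4 minus C3 δ15N, averaging about 2‰ for annual C4 herbs in semi-arid northern China. Labs' results differ, so measure D locally on plants growing together without manure.

With baseline and step unchanged, weeds alone produce a change of D × (p_late − p_early). Subtract this from the observed change, propagating uncertainty, and pursue manuring only if a clearly positive remainder survives.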